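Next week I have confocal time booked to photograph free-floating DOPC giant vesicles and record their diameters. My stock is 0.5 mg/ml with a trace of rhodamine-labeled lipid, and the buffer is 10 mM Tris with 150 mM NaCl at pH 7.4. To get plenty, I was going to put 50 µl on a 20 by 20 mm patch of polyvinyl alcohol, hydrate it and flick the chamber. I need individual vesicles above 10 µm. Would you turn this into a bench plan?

Make two changes: cut the lipid to about 10 µl, and collect the vesicles by gentle pipetting. With 150 mM NaCl present, DOPC swells into domes that press together and stay anchored to the film. Flicking frees single vesicles in low-salt buffer, but here it would dislodge whole clumps, and your load of nearly five times the suggested amount would add to the crowding.

First, prepare the support. Spin a 5% solution of polyvinyl alcohol, with a molecular weight near 145,000, onto plasma-cleaned glass. Give it 30 minutes at 50°C to dry.

Next, apply the lipid. The volume in µl equals 1.3 times the area in cm², divided by the concentration in mg/ml. For you, that is 1.3 × 4 ÷ 0.5, or 10.4 µl. Cover the patch evenly so that the vesicles grow apart, then dry it under vacuum for no less than two hours.

Hydrate with 1 ml of your buffer for about an hour at room temperature, somewhere the chamber will not be bumped. To see how crowded the growth is, look at the film plane and a plane a few micrometers above it. Meanwhile, give the imaging chamber five minutes with 3 mg/ml beta-casein to stop vesicles rupturing on it.

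To harvest, gently pipette 200 µl of buffer up and down just clear of the film, with no flicking at any stage. Move the suspension to the imaging chamber with a cut tip.

You are looking for unblemished, isolated vesicles about 10–100 µm wide. If they arrive clumped, reduce the lipid further. If they are small or contain tubules, pipette more softly. Avoid the sonic bath, which causes those very defects and would distort your diameters.

Do a practice run before your booking, because these recommendations rest on qualitative images and the fraction of single vesicles is unknown.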